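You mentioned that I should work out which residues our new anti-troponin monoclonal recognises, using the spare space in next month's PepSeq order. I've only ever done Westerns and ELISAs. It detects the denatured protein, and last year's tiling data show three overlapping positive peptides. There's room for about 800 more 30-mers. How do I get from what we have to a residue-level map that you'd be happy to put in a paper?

I'd order a full substitution scan of your strongest peptide, plus truncations. Recognition of denatured protein and three overlapping hits both point to a linear epitope, probably within their shared sequence.

Choose the positive 30-mer with that region well inside it, and change each position to all 19 alternatives, which takes 570 peptides. Spend about 60 more on progressively replacing either end with glycine and serine filler, and 40 on tiles shifted one residue at a time. Use the remainder for ten differently encoded copies of the parent, scrambled negatives, the original three hits, and matching regions from other troponin isoforms.

Run triplicates at about 0.1, 1 and 10 µg/mL antibody, alongside buffer-only wells, and sequence the input library. The titration matters because excess antibody hides partial losses of binding. Normalise each variant to its input abundance, then to the parent, and plot a heat map of position against replacement. Key residues are those where most changes sharply reduce binding. Be cautious where only proline does, since it distorts the backbone. Likewise, if your parent has no cysteine, expect adding one to lower PepSeq enrichment even far from the epitope, so never call a residue on cysteine alone. Other flanking changes can move the signal either way, so use their spread to judge what counts as a real loss.

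For the paper, confirm the map by competition ELISA with about eight synthetic peptides, including the parent, the minimal epitope, several disruptive changes and a tolerated one. Describe the residues as required for binding, since proving direct contact takes a structure.

If the space shrinks, fully scan only the shared region and use alanine elsewhere.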